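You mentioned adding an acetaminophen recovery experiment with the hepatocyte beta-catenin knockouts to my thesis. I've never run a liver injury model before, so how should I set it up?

Start with a small pilot, because my suggestion needs an important qualification. Hepatocyte beta-catenin knockouts lose much of their Cyp2e1 and Cyp1a2, which activate acetaminophen, so they resist the injury. A straight comparison would tell you little about recovery. Stain untreated livers for Cyp2e1 first, then compare three or four mice per genotype at 24 hours before committing a thesis aim.

Once you have animal approval, use males aged 8 to 12 weeks with floxed littermate controls, since females are more resistant and substrain matters. Fast them for about 12 hours with water, inject 300 mg/kg intraperitoneally at a consistent morning time, and return food. Dissolve the drug fresh at 15 mg/mL in warm saline, giving 20 mL/kg, and keep it warm so it doesn't crystallize. Avoid DMSO, which inhibits activation. Include fasted saline controls, provide warmth, and monitor closely on the first day against agreed humane endpoints. Have someone experienced supervise your first round.

For the full study, allow six to eight mice per group at 6, 24, 48, 72 and 96 hours. Measure ALT and necrotic area on H&E for injury, and Ki67 and cyclin D1 for regeneration. Fix the same lobe each time and freeze the rest. Liver glutathione at 30 minutes and protein adducts at two hours will show whether drug activation was comparable.

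If the knockouts are protected, as I expect, use floxed mice without Cre and give AAV8-TBG-Cre, typically 1 to 2.5 × 10^11 genome copies intravenously, around the time of dosing, with a control vector alongside. Cyp2e1 is then still present for the injury. Protein loss takes days, so verify its timing and add days 7 and 14 to study late repair and rezonation. If early proliferation is your real question, two-thirds partial hepatectomy in the existing knockouts is cleaner because it needs no drug metabolism. CCl4 has the same Cyp2e1 problem.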